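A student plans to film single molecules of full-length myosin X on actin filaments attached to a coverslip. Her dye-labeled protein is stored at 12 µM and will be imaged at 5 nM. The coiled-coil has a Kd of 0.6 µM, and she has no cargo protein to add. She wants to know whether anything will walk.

Runs come from dimers, which form during storage. Mass balance, C = M + 2M²/Kd, for total chains C and monomer M, gives paired fractions of 85% in stock and 1.6% after re-equilibration. Dilution leaves pairs separating independently, so f(t) ≈ 0.016 + 0.84exp(−k_off·t). Early movies can therefore contain far more dimers than equilibrium predicts. The off-rate is unmeasured, Kd does not fix it, and autoinhibition spares some motors. She should prepare the chamber first, dilute, and load at once, expecting usable runs and tracking how long they keep appearing.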